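When several sources feed one total, naming it after the interesting source exaggerates that source's share.

Fertilisation of coral eggs in sperm-permeable containers is taken to measure mating between colonies. However, some corals fertilise themselves, and a low rate can be wholly selfing. Sealed controls may show none, possibly because selfing is delayed or varies among colonies. Genotyping the larvae identifies the fathers.

DNA from freshly cleaned oocysts, the egg-like stage of a gut parasite, is taken to be parasite DNA. Very little may be, probably because host and bacterial DNA survives cleaning. A parasite-specific assay reveals the share. Both problems call for a measurement that distinguishes sources.

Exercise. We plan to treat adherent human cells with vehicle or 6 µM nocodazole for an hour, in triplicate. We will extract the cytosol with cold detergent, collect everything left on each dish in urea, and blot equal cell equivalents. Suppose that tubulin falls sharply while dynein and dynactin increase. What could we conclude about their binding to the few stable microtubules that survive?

Solution. "Everything left" is a pooled quantity, so it cannot be assigned to a single structure. Microtubule-bound dynein matches the outcrossed larvae or parasite DNA, while dynein on nuclei matches the selfed larvae or foreign DNA. Crediting it all to microtubules would suggest, without justification, that motors crowd onto the stable survivors.

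The vehicle control cannot correct for this background, because the treatment itself adds to it. Nocodazole raises residual dynein, dynactin, BICD2 and LIS1, apparently because they move to the nuclear envelope, which withstands extraction. The bands therefore show net redistribution, and neither establish nor exclude microtubule binding.

To distinguish the sources, stain DYNC1LI1, a dynein subunit, alongside tubulin, with and without drug, both before and after extraction. Relocation should appear as a nuclear rim that persists after detergent. Stain dynactin too, since its destination is partly inferred, and use neither complex as a loading control.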